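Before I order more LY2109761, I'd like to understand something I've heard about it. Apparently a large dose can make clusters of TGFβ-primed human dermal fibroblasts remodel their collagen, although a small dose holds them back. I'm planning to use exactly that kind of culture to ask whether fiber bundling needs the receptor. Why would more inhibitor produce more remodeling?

Such readings arise because the collagen responds to more than SMAD. At 2 µM, the drug silences SMAD and suppresses TGFβ-induced remodeling. At 20 µM, SMAD is still silent and the cells are viable, but the drug drives remodeling through MEK–ERK, even without added TGFβ. That dose raises ERK phosphorylation in 2D culture, and inhibiting MEK blocks the remodeling in 3D.

What I can't say is how the drug gets to MEK. It might hit an unrelated target, or it might act through its known receptor targets independently of SMAD.

My bench work is the same in either case. A clean SMAD blot won't choose the dose for me, so I'll score bundling at 20, 6.7, 2.2 and 0.74 µM, dosing 90 minutes before TGFβ and imaging at 72 hours. Parallel wells will get drug alone, with DMSO matched at no more than 0.2%. Comparing each dose with vehicle will show me any rebound or stimulation. For the receptor question, I'll work at 2 µM.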